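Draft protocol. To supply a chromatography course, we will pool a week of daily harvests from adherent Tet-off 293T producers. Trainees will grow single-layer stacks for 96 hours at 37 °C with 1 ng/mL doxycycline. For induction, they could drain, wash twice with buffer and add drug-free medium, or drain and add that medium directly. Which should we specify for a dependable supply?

Comments. The options differ in how much liquid passes over something that is only lightly fixed to its support. Each exposure gives it another chance to come away, and missing material is easily confused with inactive material. Enzymes insufficiently crosslinked on zeolite particles show this pattern: they leach into a releasing solution, and the particles appear to have been inactivated.

In our stacks, the working material is the cell sheet. Washing tends to depress the cumulative yield and widen its spread, probably by loosening cells to a degree that depends on who pours. We might then suspect leftover repressor drug and wash even harder. The effect may differ between lines, so we should not budget for a particular gain.

Specify the second option. From 1 ng/mL, the first refill and the next day's exchange remove enough doxycycline without any wash.

1. Drain the growth medium gently.
2. Refill immediately, in a slow stream, with warm, doxycycline-free complete medium at 0.16–0.24 mL/cm².
3. Replace the medium at 24 hours, discarding the old.
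4. Collect and refeed at 48 hours and daily thereafter, stopping when cells detach substantially.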